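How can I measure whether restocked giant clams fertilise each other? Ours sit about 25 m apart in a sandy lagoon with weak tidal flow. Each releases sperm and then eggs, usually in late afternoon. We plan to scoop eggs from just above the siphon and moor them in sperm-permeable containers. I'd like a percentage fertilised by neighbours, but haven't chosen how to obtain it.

Best answer. You want one component of something that is easily measured only as a whole. Whatever else contributes gets added to your answer, and a simple blank may not mimic it. For example, titration overstates the attachment sites on beads carrying quantum dots, probably by including groups on the dots that larger molecules can't reach.

Your scoop may contain the parent's lingering sperm. Selfed embryos would be those extra groups, making widely spaced clams seem close enough to mate.

In self-compatible corals, selfing can explain the whole of a few percent fertilisation while sealed controls show nothing, and it can appear hours after the usual scoring time. I would suspect that in clams, without assuming it. Run sealed controls from each parent and score everything twice, several hours apart, but rely on genotypes for the sperm source. Type larvae and adults, allow selfing when assigning paternity, and multiply fertilisation by the outcrossed share. If you can't genotype, report an upper bound and say that it could all be selfing.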